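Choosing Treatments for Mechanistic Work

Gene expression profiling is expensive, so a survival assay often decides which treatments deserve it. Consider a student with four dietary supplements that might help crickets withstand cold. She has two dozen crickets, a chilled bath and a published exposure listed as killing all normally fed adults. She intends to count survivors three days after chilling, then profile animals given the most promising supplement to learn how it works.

Give untreated controls a full group, sized on the assumption that some will live. Here, test one supplement and randomize twelve crickets to each diet, accepting that only a large effect will show. The published exposure may rest on a single animal, and even slightly deeper cold could spare half. Nobody can say from that report whether it will, so her own controls must settle it. A few supplemented survivors beside one dead control would be unremarkable with a useless supplement. Begin profiling only when survival convincingly exceeds that of concurrent controls, or there may be no protection to explain.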